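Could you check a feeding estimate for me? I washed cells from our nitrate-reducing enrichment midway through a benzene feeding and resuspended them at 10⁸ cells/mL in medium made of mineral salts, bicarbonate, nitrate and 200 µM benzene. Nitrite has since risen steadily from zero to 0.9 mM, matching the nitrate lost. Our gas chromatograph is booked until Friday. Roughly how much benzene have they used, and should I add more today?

You can use the ordinary stoichiometric estimate. Nitrite misleads when a mixed culture is heavily diluted into medium with organic additives, such as vitamins, on which other members can apparently grow before the degraders become active. Your cells are a dense, already active suspension with benzene as the only organic donor supplied, so that early phase is not a concern.

Complete oxidation releases 30 electrons per benzene, and reducing nitrate to nitrite takes two. That gives 15 nitrite per benzene, or about 10 when some carbon goes into biomass. Your nitrite matches the nitrate lost, so little is being reduced further.

Dividing 900 µM by 15 and by 10 gives 60 to 90 µM benzene consumed. You therefore have roughly 110 to 140 µM left, and there is no need to feed today.

Keep following both anions. If they continue to match, plan to feed as nitrite approaches 1.5 mM, which corresponds to half to three quarters of the dose used. Friday's routine benzene measurement can set the exact amount.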